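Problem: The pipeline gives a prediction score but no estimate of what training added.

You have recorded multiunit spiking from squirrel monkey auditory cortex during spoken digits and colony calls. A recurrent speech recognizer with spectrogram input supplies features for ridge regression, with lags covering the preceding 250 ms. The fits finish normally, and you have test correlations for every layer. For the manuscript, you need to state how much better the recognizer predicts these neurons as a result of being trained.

Build a second recognizer with its default initialization and skip checkpoint loading entirely, including saved normalization statistics. Retain the fixed audio preprocessing, score several seeds, and subtract their mean from the trained score.

Do not substitute shuffled checkpoint weights. They can lose stimulus information that ordinary starting weights let through, making training look more valuable than it was.

To test the fix, regress spiking on the recognizer's input spectrogram with the same 250 ms of lags. The first untrained layers should land near that score. If they land far beneath it, confirm that nothing was loaded and examine activations for units stuck at zero or at their limits.

In the manuscript, include a spectrogram baseline selected on validation data, with cochleagram and log-mel versions among the candidates. A small training benefit is normal for this input type.

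If shuffled results already exist, list untrained minus shuffled separately as an effect of the control. Compute it for digits and calls individually, since it depends on the sounds and has been little tested across architectures.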